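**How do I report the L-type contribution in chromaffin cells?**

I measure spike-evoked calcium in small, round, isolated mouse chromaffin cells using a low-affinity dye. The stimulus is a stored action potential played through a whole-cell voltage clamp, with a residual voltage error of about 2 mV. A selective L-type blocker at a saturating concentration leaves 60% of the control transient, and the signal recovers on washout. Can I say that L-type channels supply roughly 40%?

Your spike is a voltage-clamp command applied to a compact cell, and that settles the matter. The membrane follows essentially the same voltage with and without the drug, so go ahead with 1 − drug/control, which gives 1 − 0.60 = 0.40.

That arithmetic runs into trouble when a cell generates its own spikes. In the proximal apical dendrite of a mouse layer-5 neuron, for instance, T-type blockers can reduce spike height, so that other channels probably open less too. Blocking N-type channels there can deprive BK potassium channels of their trigger, prolonging the spike until calcium actually increases. Not every lab sees the same effects, so if you move to current clamp, check the waveform at your imaging site for each drug, and repeat with BK already blocked if calcium rises.

Your amplifier prevents such changes, and recovery on washout argues against rundown. Report that L-type channels supply approximately 40% of the calcium entry evoked by this waveform, along with the variation between cells.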